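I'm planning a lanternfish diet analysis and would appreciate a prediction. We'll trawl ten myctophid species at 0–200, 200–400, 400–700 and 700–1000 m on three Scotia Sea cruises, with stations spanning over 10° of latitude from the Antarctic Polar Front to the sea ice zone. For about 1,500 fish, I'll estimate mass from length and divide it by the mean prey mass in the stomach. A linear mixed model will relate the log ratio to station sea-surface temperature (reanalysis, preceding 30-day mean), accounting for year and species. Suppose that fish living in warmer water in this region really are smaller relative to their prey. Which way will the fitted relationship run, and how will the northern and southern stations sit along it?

Consider a day in the life of one of these fish. It spends daylight hundreds of metres down and, if it is a migrant, rises at dusk to feed in the upper layers before sinking again. It may cross cold winter water and slightly warmer deep water, and rarely experiences the surface temperature itself. That could make your predictor misleading, but reversing the slope would require fish at the warm-surface stations to live in generally colder water. Across this transect, that is unlikely. The surface runs from roughly 0 °C or below near the ice to around 5 °C near the Polar Front, and the upper few hundred metres broadly keep the same north-to-south order. The contrast narrows at depth, which changes the slope per degree much more than its sign. A 30-day mean also suits an animal whose size and prey field develop over weeks or longer.

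Now follow the fish into the trawl. It may swallow something in the net, and its last meal keeps digesting during the haul, with small, soft prey disappearing first. Its length barely changes, but the mean prey mass could shift. To overturn the pattern, that shift would have to differ strongly between north and south. With the same gear and handling, and cold water throughout, I would expect mostly added scatter, especially if you exclude obviously fresh prey in the mouth.

Given your premise, the fitted relationship should be negative, with the log predator-to-prey mass ratio falling as surface temperature rises. The cold southern stations near the sea ice will sit at the upper left, with fish larger relative to their prey, and the warm northern stations near the Polar Front will sit at the lower right. Report the slope per degree of surface temperature, since the change per degree that the fish actually experience may be steeper.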